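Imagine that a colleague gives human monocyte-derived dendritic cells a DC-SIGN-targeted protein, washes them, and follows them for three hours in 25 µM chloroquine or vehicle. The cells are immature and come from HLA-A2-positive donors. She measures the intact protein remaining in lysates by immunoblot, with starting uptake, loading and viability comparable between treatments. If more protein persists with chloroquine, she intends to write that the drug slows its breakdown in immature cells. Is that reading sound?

An inhibitor experiment that ends in a T cell response depends on surface MHC-I as well as on antigen processing. That matters in these dendritic cells, where chloroquine can lower MHC-I while a minimal-peptide control stays normal. The evidence is narrow, covering HLA-A2 after three hours at 25 µM, and whether the loss weakens presentation is unsettled. It is enough to warrant staining the restricting allele whenever the drug supports a claim about the presentation route.

Your colleague has those cells and that exposure, but she is measuring intact protein in a lysate. Her band does not depend on a peptide being displayed or recognized. Chloroquine does slow degradation of internalized cargo, and measuring that requires no MHC-I control.

She can analyze the blot in the ordinary way.

1. She should quantify the intact band within the detector's linear range, subtract background and normalize to the loading control.

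2. For each treatment, she should divide the signal at each chase time by the signal at the start. This gives the fraction of protein remaining.

3. She should compare chloroquine with vehicle within each donor, then summarize the paired differences across donors. Her uptake and viability checks already address unequal starting material and cell death.

4. She should state the dose, chase duration and immature state alongside the result.

Activation would deserve its own arm if she wanted to describe presentation in stimulated cells. LPS given with a DC-SIGN-targeted antigen can make its presentation proteasome-dependent, so a route must be tested in every state being described. Her sentence concerns only breakdown in immature cells, which is what she is measuring.

Her reading is sound. If the fraction remaining is consistently higher with chloroquine, she should report that the drug slows degradation of this protein and proceed without an HLA-A2 stain.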